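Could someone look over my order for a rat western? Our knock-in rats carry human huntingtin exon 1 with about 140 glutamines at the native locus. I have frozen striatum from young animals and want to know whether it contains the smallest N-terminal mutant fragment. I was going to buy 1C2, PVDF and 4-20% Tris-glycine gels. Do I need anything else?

Order mEM48 and nitrocellulose instead. At endogenous levels, 1C2 can miss exon 1-sized huntingtin despite all those glutamines, and PVDF can lose it. Start mEM48 at 1:50 and transfer the stacking region, since it detects aggregates as well as soluble fragment. Look near 50 kDa on your gels, although the same fragment can approach 100 kDa on Tris-acetate. This advice comes from mice, and results vary between labs, so verify it with wild-type rat lysate and a repeat-matched exon 1 transgenic control on the same gel.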